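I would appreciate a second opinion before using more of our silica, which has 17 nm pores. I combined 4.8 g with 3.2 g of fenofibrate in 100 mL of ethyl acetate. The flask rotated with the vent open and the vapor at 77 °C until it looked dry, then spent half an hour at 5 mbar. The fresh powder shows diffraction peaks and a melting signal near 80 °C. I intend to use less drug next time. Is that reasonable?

Yes, lower the loading. Crystals can be wrongly blamed on loading when solvent has been removed cool under vacuum, because the drug then probably comes out of solution before it is adsorbed. In that case, you would raise the evaporation temperature first. Your open vent and 77 °C vapor show that the solvent was already boiling at atmospheric pressure, and vacuum came only afterward.

The ordinary explanation therefore stands. Your powder contains 40% drug, more than this kind of silica can be expected to keep amorphous, and melting near 80 °C suggests crystals outside the pores.

Repeat the same procedure with 2.4 g of fenofibrate and 5.6 g of silica, giving 30%. Do not stop at 35%, where crystals can develop on storage. Check residual solvent, run calorimetry and diffraction on fresh and stored samples, and follow non-sink dissolution for two hours. Faint diffraction traces can persist at 30%. Silicas differ, so go toward 20% if those traces grow or release is too slow.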